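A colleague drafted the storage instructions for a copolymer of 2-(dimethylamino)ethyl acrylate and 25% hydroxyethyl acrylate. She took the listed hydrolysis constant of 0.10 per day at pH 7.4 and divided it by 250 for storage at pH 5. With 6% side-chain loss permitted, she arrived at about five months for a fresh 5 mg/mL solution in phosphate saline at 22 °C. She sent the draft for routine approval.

I would not approve five months. This polymer's hydrolysis does not track bulk hydroxide: expect that acidification to slow it only about sevenfold initially and twentyfold later. Use the fast initial rate at pH 5, provisionally 0.016 per day. The limit becomes −ln(0.94)/0.016, just under four days, or less if some has already hydrolysed. To claim longer, follow the released fraction x by NMR in this formulation, densely on day one and then daily for a week or more. Fit early and late slopes to −ln(1 − x), and charge the fast phase against the allowance first.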